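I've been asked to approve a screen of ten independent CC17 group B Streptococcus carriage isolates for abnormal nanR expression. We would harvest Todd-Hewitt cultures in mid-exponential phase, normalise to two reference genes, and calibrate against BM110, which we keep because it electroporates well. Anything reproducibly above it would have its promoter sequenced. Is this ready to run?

Our whole definition of normal rests on one strain picked for an unrelated virtue. Whatever such a stock has lost will show up as something the samples have gained. Plant pathologists meet this pattern when certain canola backgrounds weaken a resistance gene, nobody knows how, and the fungus being tested gets called virulent.

So why does BM110 electroporate well? It lacks SagCOH1II, a restriction-modification system that destroys incoming DNA. About 90% of CC17 isolates have it, and clonality is no reassurance, since that describes the core genome. What I couldn't have guessed is that its methylation just upstream of nanR raises transcription, leaving BM110 as low as a deletion mutant. I'd flag about nine ordinary isolates, then puzzle over promoter sequences that explained nothing.

It isn't ready. I'll check the assemblies for intact copies of the system, then digest genomic DNA with an enzyme blocked by its methylation. Carrier DNA should survive and BM110 DNA should be cut. Every run will include a confirmed carrier as well as BM110, and I'll compare each isolate with others of the same carrier status. Only those that stand apart from their own group will go for promoter sequencing.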